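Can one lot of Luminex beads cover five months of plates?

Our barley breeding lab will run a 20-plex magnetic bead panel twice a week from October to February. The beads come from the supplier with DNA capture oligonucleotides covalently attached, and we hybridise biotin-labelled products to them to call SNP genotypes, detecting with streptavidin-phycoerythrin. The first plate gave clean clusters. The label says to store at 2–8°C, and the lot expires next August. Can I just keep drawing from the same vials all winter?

Yes, follow the label and keep using those vials.

The time to think twice about long refrigeration is when you have attached protein antigens to beads for an antibody assay. Some proteins change during weeks in the fridge, notably biotinylated antigens held on avidin, and their signals wander upward or downward. People in that position should freeze one-run portions at −80°C right after coupling.

Your beads carry covalently bound DNA, so the unstable protein responsible for that problem is absent. The biotin and streptavidin in your protocol only meet the beads during the assay and play no part in storage. You will also finish months before the supplier's expiry date.

Keep the vials tightly capped in the dark at 2–8°C. Resuspend them as directed before each withdrawal, use clean tips and make up only the bead mix you need. Run your normal no-template control and barley lines of known genotype on every plate, check the bead counts, and call alleles from the signal ratios as you did for the first plate.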